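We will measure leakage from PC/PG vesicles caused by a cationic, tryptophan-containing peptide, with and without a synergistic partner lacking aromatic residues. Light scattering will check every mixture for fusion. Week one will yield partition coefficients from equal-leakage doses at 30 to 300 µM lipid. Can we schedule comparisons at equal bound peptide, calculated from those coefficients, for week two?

Fusion is the obvious worry with mixtures, and your scattering checks address it. The schedule, however, depends on translating potency into occupancy. An irreversible response probably reflects how efficiently bound molecules act as well as how many there are, and a good fit need not separate the two.

Here leakage could overstate binding by different amounts with and without the partner. Supposedly matched samples would then differ, and extra recruitment could pass for better pore formation. Leakage coefficients are only apparent and, on evidence limited to one system, can reach about eight times the tryptophan values. Fit in these measurements before week two.

1. Prepare matching dye-free incubations, with and without partner, spanning both peptide and lipid ranges.
2. Excite at 280 nm and subtract vesicle blanks.
3. Decompose each spectrum into two log-normal bands, fixing the free band's position and width from a buffer standard.
4. Calculate free peptide from its relative amplitude, and subtract from the total.
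5. Choose doses by interpolation, since the coefficient can climb and then drop as either concentration changes.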